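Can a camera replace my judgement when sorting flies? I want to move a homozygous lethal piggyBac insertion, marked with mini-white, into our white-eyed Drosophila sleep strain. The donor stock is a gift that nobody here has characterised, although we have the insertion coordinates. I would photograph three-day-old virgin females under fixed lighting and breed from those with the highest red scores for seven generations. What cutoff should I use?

**Best answer:** Use the scores to sort flies into groups, and don't discard any pigmented group. A camera measures pigment well, but pigment cannot tell you which locus made it.

A mini-white stock can hide another insertion on the same chromosome, which recombines away during backcrossing and gives darker eyes. Your cutoff could then remove the very allele you want. This is known from one P{lacW} stock, and its frequency elsewhere isn't established, but your marker has the same blind spot. Both insertions can kill homozygotes, and the unwanted one can even come with extra target mRNA, so it makes a poor control as well.

Take each shade through the seven crosses as a separate line. Then test single flies with three PCRs: one from the piggyBac end into the flanking gene, one within the transposon, and one for an ordinary genomic locus. Run donor and recipient flies alongside. If only some pigmented flies show the junction band, first try rebuilding from single positive founders.

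Send the junction-positive line to the sleep monitors, whether its red score is high or low.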